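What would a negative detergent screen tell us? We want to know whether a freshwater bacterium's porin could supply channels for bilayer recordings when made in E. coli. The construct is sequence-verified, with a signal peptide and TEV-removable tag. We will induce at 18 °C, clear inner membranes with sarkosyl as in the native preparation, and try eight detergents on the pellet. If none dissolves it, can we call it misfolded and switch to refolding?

A cloning error would be most people's first suspect, but your sequencing rules that out. Look instead at what all eight tests have in common: they start from the same pretreated material. If a shared early step changes how a sample behaves, every later test inherits the change, and many failures may amount to a single observation.

Your shared step is sarkosyl. Should it make the porin hard to extract, the screen would look uniformly hopeless even with properly folded protein in the cells. You could then spend months on refolding that you never needed.

So no, that result would not establish misfolding. A porin made in E. coli can resist a detergent after sarkosyl and yet dissolve in that same detergent from untreated total membranes. Success in the native organism doesn't exclude this. It is documented for one porin, without a known mechanism, and many others tolerate sarkosyl well.

Before adding a ninth detergent, set aside untreated membranes. Extract treated and untreated portions with 1% SB3-14 or 5% Elugent overnight at 4 °C, then spin for an hour at 100,000 × g. Blot matched amounts of each supernatant and pellet, plus the sarkosyl wash. Better recovery from untreated membranes would implicate the pretreatment. In that case extract directly, and let chromatography remove the inner membrane proteins. Test tag removal before choosing between the detergents, since TEV can be inactive in SB3-14 while working in Elugent.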